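A total overstates its named component when something else feeds into it. Silicone sheets used to sample tissue pollutants, for example, also soak up fat, whose pollutants get counted as dissolved in the silicone. Fat uptake varies among organs, possibly with the kind of fat, so each sheet needs correcting by its own weight gain.

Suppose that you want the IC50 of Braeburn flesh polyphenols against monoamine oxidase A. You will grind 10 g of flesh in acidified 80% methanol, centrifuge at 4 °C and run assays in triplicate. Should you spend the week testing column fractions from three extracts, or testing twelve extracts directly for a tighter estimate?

Direct testing assigns everything that a solvent collects to one source, and replication preserves any resulting bias.

| Part | Silicone | Apple |
|---|---|---|
| Total | Pollutant recovered | Inhibition |
| Credited source | Polymer | Polyphenols |
| Extra source | Fat | Protein |

Clarified apple extracts retain thaumatin-like protein, and that fraction inhibits the enzyme, at least in the one cultivar examined. Polyphenols would receive too much credit.

Choose fractions. Pollutant amounts add, whereas inhibitory effects may not, so a numerical correction is unsafe here. Look for a Coomassie band near 33 kDa on reducing SDS-PAGE, and remove the protein by non-denaturing gel filtration, collecting past one column volume for late polyphenols. Assay the band-free pools against matched buffer, and report their IC50 values in freshly measured gallic acid equivalents.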